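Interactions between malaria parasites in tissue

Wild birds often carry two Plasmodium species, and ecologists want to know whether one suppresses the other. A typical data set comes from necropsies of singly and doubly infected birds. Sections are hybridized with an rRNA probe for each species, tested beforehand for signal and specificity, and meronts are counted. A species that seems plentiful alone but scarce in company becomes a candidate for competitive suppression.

Such counts arise in two stages: a meront must be present, and the probe must label it. Labelling can fail in co-infected tissue despite satisfactory controls, for reasons that remain uncertain. That failure mimics suppression, and percentages of the combined species count cannot reveal it.

Each specimen therefore needs a genus-probe section cut between its two species sections, with a fourth for histology. Meronts, excluding blood stages, are counted in matching areas to give species densities A and B and genus density G. Replicate genus sections define the tolerance for agreement.

Agreement between A + B and G justifies ordinary shares, while an excess prompts staining checks. A deficit is reported as the unassigned fraction, 1 − (A + B)/G. The apparently scarce species, B, may own all of it or none, so its share runs from B/G to 1 − A/G. This holds only for two species that the genus probe detects equally.

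Scarcity is established only when even the upper limit is low. It still cannot demonstrate competition when the timing and order of infection are unknown.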